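Dear colleague,

A protein supplied in excess can conceal differences that would be plain at its normal level. Mouse geneticists meet this when deleting part of a transcription factor also raises its abundance. The extra copies appear to make up partly for their weakness, so the missing part seems less important than it is.

Microscopists meet it when they supply plenty of polymerase alongside hepatitis B core protein. Core mutants that would collect in the nucleus tend to remain outside, possibly caught in packaging complexes, and so look more normal. Both groups underestimate a real effect.

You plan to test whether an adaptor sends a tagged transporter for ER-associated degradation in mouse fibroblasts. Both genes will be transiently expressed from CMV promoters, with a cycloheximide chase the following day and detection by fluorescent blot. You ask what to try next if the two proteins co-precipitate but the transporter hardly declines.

I would look first at how much transporter you're making. A cell's controls have finite capacity, and copies beyond it escape them. The transporter would be your excess protein, and the adaptor's action your underestimated effect. You might wrongly report binding without degradation.

In HeLa cells, a CMV-driven substrate can persist despite abundant bound effector, probably because the endogenous disposal machinery is full. Your fibroblasts need testing, so lower the substrate before adding more adaptor. Using less plasmid is the remedy for the polymerase, but here it can leave individual cells overloaded. Reclone the transporter under a weaker promoter, such as SFFV U3, and verify that expression drops. Titrate 50 to 500 ng per well in six-well plates, balancing with empty vector. If overload was responsible, the surviving fraction should fall. Settle where it levels off, and adjust the adaptor afterwards.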